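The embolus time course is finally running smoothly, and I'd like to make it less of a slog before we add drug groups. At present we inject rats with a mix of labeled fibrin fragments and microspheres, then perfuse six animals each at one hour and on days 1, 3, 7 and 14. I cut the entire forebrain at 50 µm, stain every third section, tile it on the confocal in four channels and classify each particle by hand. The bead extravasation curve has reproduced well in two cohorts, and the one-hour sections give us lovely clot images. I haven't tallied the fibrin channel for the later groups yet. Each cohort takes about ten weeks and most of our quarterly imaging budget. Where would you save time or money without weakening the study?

Tally the fibrin channel in your existing later images before changing anything. Rats can clear fibrin emboli under about 40 µm within a day, while beads don't degrade, so all four later groups may have no clot left to study. Clearance depends on fragment size and preparation, so check a few animals with good bead delivery per time point, starting with days 1 and 3. That should tell you within a couple of days.

If fibrin is gone by day 1, drop that channel from the late groups and test drug effects on clots within the first hours. Find the window with a small pilot, perhaps immediately after injection and at 1, 3 and 6 hours, comparing clots per bead. The late groups then measure only bead extravasation, which can't stand in for clot clearance, so keep them only if that is also your question. If fibrin persists, keep it and choose times around its decline.

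For drug cohorts, I'd keep a baseline (immediately after injection for fibrin, one hour for beads), one point on the steep part of the relevant curve and, if needed, one late point. Keep concurrent vehicle controls, and set group size from your existing variance, since six may already be lean.

The next big saving is imaging. Find particles on a widefield scanner, then take confocal stacks of only a random sample, about 100 per animal. Try every sixth or ninth section with a random start, checking first that subsampling your two finished cohorts reproduces the curve. Bank the spare sections in cryoprotectant. Finally, automate detection in QuPath or Fiji, keeping blinded manual scoring for the inside versus outside call.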